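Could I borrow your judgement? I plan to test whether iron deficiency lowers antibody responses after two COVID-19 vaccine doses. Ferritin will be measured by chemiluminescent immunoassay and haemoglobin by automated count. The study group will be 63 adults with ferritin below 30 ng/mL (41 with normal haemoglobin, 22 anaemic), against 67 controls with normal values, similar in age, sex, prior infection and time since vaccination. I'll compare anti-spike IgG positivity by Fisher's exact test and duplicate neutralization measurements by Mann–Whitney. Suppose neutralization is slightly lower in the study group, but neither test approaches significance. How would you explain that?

I first wonder whether the 41 non-anaemic participants could dilute an effect confined to the 22 with anaemia. A halving in those 22 would lower the pooled geometric mean by about 21%, which could be missed given the usual spread of titres. That limits what I can say about anaemia, but it requires a substantial subgroup effect for which these results give no particular evidence. Plotting the anaemic participants separately would be a useful check.

Next I ask what else differs between the groups. Age, sex, infection and timing are balanced, and assay bias should cancel if the sera share plates. Vaccine product is not listed and can shift titres severalfold, so I would check it. To conceal a large deficit, however, the stronger vaccines would have to be heavily concentrated in the deficient group, which seems unlikely with shared recruitment.

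My explanation is that iron deficiency of this mostly mild degree has little or no effect on the measured response, and the slight difference is compatible with sampling variation. Positivity will probably be near its ceiling, so neutralization carries most of the information. I would report its ratio and confidence interval, which should roughly exclude an overall halving while leaving open a modest reduction or an effect in severe anaemia.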